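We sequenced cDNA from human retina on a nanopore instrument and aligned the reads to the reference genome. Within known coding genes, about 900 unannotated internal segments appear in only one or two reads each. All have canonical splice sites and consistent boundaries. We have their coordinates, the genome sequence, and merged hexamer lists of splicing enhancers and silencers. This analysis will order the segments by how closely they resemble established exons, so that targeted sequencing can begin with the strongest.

A ranking by motif content inside each segment would promote ordinary intronic sequence from favorable regions and bury exons in unfavorable ones. Real exons tend to differ from their adjoining introns, especially in silencers, whereas most pseudo-exons do not. Each segment will therefore be compared with its own genomic flanks.

1. We will trim 3 nucleotides from both segment ends and extract 100 intronic nucleotides per side, skipping 20 upstream and 6 downstream.
2. For each list, we will scan the three pieces separately and calculate the fraction of positions covered in the segment, De, and the pooled flanks, Di.
3. The score will be (De − Di) / max(De, Di), or zero when both are zero. Positive enhancer and negative silencer values will count as support.

Segments overlapping antisense Alu repeats will be judged against Alu pseudo-exons, which are also silencer-poor. Weak scores will lower priority without excluding anything, because rarely included exons stand out less. Before ranking, we will check performance against exon-only density on known exons and repeat-free pseudo-exons.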